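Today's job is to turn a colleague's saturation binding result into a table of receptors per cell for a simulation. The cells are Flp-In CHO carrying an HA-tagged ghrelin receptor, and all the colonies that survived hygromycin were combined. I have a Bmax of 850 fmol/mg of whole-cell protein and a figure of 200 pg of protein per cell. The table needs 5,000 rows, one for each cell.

I should get anti-HA flow data, with parental controls, before choosing a distribution. Binding fixes only the mean, M = 0.602 × 850 × 200, or about 102,000. Despite their shared integration site, these resistant cells could range from undetectable to very high expression. If half are blank, the others average twice M.

Meanwhile I will supply several tables, including the narrow case, with negative fractions f of 0, 0.25 and 0.5. Expressers will average M/(1 − f), with CVs from 0.35 to 1.5. These are only stress tests. If they change the simulation's conclusion, it must wait for staining.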